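Flow chambers are built to show how well bacteria attach to a surface. But the trickle that feeds them is too gentle to remove cells that have merely settled. Unless these are flushed away, they are photographed as biofilm, flattering a feeble strain in every replicate.

Heart imaging has its own repeatable illusion. A dye that reports voltage can make a mouse's thin right ventricle seem to fire late, probably because tissue behind it also glows. Neither image separates its subject from what lies against it.

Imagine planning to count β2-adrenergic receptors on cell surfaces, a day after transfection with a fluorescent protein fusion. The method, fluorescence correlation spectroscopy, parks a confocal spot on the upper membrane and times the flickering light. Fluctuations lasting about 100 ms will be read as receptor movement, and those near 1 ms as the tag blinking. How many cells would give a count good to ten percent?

This count also comes from a view that includes the subject's surroundings, and anything borrowed from them is an error that averaging preserves. The spot is roughly two hundred times deeper than the membrane. Receptors on membranes inside the cell shine into it, as the deeper heart tissue probably does, and pad the total like settled bacteria. Their passage happens to take about a millisecond, so it can masquerade as blinking even when every tag is properly attached.

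No number of cells fixes that, and no flush reaches inside them. First, measure a few with the detection pinhole doubled in diameter. Travel across the enlarged volume should take longer, while blinking should keep its pace. If the fast fluctuation slows, fit slow two-dimensional plus fast three-dimensional diffusion, multiplied by a term for microsecond flicker. Estimate surface numbers from the slow share, stating the assumption that both populations are equally bright, and use the scatter in those estimates to choose the sample size.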